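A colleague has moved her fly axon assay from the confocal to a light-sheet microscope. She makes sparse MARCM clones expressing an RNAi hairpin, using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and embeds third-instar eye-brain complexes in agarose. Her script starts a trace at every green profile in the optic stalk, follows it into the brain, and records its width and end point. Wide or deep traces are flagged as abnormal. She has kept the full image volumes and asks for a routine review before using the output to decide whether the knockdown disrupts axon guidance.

The main change needed is where the traces begin. Starting in the stalk assumes that everything green there belongs to a clone. With this driver and reporter, however, Bolwig's nerve should be green despite Tub-Gal80, whichever microscope is used. This larval optic nerve is a bundle that continues past the lamina, so the script could flag it as both wide and deep in every intact hemisphere.

She should begin by imaging larvae that have the full genotype but were never heat shocked. Those free of clones should display a single bundle through the stalk and no retinal growth cones in the lamina or medulla. A GFP-negative blank cannot reveal this. The check matters because support for the pattern is narrow and qualitative, and the escape from repression is unexplained.

Next, she should mark the nerve in each volume and remove it from both width and depth measurements. It comes from the mouth hook region, crosses the eye-antennal disc, where it has no cell bodies, and follows the stalk to the larval optic neuropil. Where she cannot find it, she should look for torn tissue, inadequate imaging depth, or a missing driver or reporter.

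The script should then start from GFP-positive cell bodies in the disc and keep only continuous traces. This requires sparse clones and volumes containing the entire disc, stalk and lobe.

Before calling a deep trace abnormal, she needs its cell type, using nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. Filtering for overlap with lacZ will not remove the nerve, which carries that label too. Wild-type clones must go through the same pipeline, since a few normal R2-R5 axons beside the nerve reach the medulla.

Finally, the revised script should return zero axons from volumes without labeled disc cells. A lone green nerve is no reason to discard a sample, whereas a uniformly green photoreceptor field suggests that Gal80 is absent.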